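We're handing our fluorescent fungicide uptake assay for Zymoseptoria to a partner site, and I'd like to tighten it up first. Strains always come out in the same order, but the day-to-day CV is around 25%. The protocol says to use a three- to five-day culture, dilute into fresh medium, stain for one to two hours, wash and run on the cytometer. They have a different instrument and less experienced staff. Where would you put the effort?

I'd put most effort into culture age and staining time. A stable ranking suggests that whole runs shift together, so a shared reference should also remove much of the variation.

1. Standardise the culture. Start from single-use frozen stocks at a fixed inoculum, grow for one set period, such as four days at 18°C, and fix the recovery time in fresh medium. Age changes both physiology and morphology.
2. Fix the staining conditions. Run one time course and choose a point near the plateau, perhaps 90 minutes, held to within five. Specify cell density, temperature and probe concentration, using single-use aliquots.
3. Include reference strains. Run a high and a low accumulator plus unstained cells every time, and report background-subtracted medians relative to the high one.
4. Control the wash. Specify cold buffer, spin settings and a fixed delay before reading, since efflux continues after washing.
5. Align the cytometers. Check laser and filter compatibility, set gains with the same bead lot, and supply example gates excluding clumps and hyphae. Raw intensities won't transfer.

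Start by normalising your existing runs to one strain. If the CV falls to around 10 to 15%, the job is mostly writing a precise protocol. If not, tackle the cultures first. Then have both sites run the same blinded strains on three days, against acceptance limits agreed beforehand.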